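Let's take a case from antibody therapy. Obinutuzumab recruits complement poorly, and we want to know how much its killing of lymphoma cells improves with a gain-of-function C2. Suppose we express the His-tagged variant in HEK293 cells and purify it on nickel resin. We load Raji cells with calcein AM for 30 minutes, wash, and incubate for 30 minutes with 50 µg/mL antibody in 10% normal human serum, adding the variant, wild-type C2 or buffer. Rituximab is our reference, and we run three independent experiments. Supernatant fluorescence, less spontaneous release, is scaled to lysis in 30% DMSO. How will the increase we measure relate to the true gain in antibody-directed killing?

Release assays for complement descend from work on antibody-coated red cells, which ideally stay intact until antibody triggers lysis and then empty completely. Nucleated Raji cells need checking against both assumptions.

The first question is whether they are attacked without antibody. Raji cells carry CR2 and can activate the alternative pathway in human serum, and natural antibodies may deposit a little C4b. A more active C2 could amplify that background, adding lysis that the wild-type arm would not cancel. However, C2 plays no part in the alternative convertase, that pathway is weak in 10% serum, and the cells have complement regulators and membrane repair. To explain a gain of, say, 20 percentage points, the variant would have to lyse about a fifth of uncoated cells in 30 minutes. That is possible, but a much smaller contribution is likelier beside cells saturated with antibody.

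The second question is whether release represents death. Calcein leaks from living cells, but the incubation is short and spontaneous release is subtracted. If 30% DMSO frees less dye than complete lysis would, all percentages will be inflated. A reference reaching 80% would turn a true 20-point gain into 25 points, while leaving rankings and fold changes intact.

Obinutuzumab can also kill directly, which matters for reading the baseline. That process generally develops over hours, and any early contribution is shared by all three C2 conditions.

The measured increase should therefore be a reasonable estimate of the gain in rapid, antibody-directed complement lysis. Variant minus wild-type C2 is the relevant comparison, since wild-type minus buffer shows the effect of simply supplying more C2. Antibody-free wells with each supplement would confirm the background, and a detergent comparison would check the absolute scale. The figure applies to Raji cells in 10% serum and excludes slower direct death and killing by effector cells.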